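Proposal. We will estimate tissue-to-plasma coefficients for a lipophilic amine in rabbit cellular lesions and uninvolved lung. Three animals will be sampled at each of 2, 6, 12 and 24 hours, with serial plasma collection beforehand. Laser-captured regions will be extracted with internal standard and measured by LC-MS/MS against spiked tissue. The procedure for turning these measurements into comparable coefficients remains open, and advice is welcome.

Review. The inputs to your model will have passed through steps that the calibrators bypass. A steady proportional loss in such steps lowers a whole curve without changing its shape. A model will fit it happily, absorbing the loss into a parameter that sounds physiological.

Here, each coefficient would be the true value multiplied by that tissue's recovery. Lesion recovery can be several times lower than lung recovery, perhaps from instability or poor extraction, though this is known for only one such drug. The better-exposed tissue could receive the smaller coefficient.

Since capture can under-read each tissue by its own factor, undetected by your standards, the design needs conventional homogenates of lung and trimmed lesions from the same animals at all four times. For each tissue, fit both sample types together with dC/dt = k × (R × Cplasma − C), where C is tissue concentration, k the equilibration rate constant and R the coefficient you want. Predict homogenates as C and captured samples as f × C, estimating a separate recovery, f, per tissue. Compare the coefficients only after plotting both sample types over time and confirming that correction leaves no systematic gap.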